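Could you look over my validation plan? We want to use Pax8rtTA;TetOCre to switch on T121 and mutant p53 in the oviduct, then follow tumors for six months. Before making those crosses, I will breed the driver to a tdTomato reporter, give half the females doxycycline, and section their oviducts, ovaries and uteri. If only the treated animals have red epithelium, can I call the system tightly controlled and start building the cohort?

You would be calling the driver tight when it isn't. It recombines in thymic epithelium without doxycycline, even in females whose oviducts stay dark. With T121, the thymus overgrows and impairs breathing, killing nearly all mice within about two months. The leak is the likely cause, though induced recombination may add to it.

Add thymus to your dissections in both the treated and never-treated groups. Co-stain for an epithelial marker, and set background with Cre-negative tdTomato littermates. Take any other organ where your mutations could do harm, too.

If treated oviduct is dark, fix the induction and repeat. If it is the only labeled sample, go ahead, but examine the thymi of your first mutants. If thymic epithelium is red, as you should expect, pilot the full genotype on and off doxycycline, comparing breathing and thymus weight with Cre-negative littermates through your intended endpoint. Euthanize any mouse with labored breathing.

For the long tumor follow-up, plan on recombining oviduct organoids in culture and grafting them into the ovarian fat pads of nude mice.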